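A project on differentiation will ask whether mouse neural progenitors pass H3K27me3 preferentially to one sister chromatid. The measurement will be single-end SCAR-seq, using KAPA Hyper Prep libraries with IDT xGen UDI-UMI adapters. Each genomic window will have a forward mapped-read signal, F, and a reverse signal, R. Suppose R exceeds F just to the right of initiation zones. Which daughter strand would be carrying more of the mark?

Call the marked material on the leading strand A and that on the lagging strand B. At a rightward fork, nascent leading DNA has the forward sequence. Reads matching nascent DNA thus give F = A and R = B, so (F − R)/(F + R) equals (A − B)/(A + B). Complementary reads give F = B and R = A, and exactly the negative result. An excess of R therefore fits either strand until you know which readout you have.

Single-end KAPA Hyper Prep SCAR-seq with these adapters appears to give the complementary one. Test your workflow where A is known to exceed B. That benchmark comes from embryonic stem cells: process H4K20me2 from the mouse MCM2-2A line alongside your progenitors, leaving its sign uncorrected.

Negative scores left of initiation zones and positive scores to the right support the usual formula. If the pattern is reversed, first try a single multiplication by −1, which yields (R − F)/(R + F), and verify that the finished control profile reads as leading. Assign the progenitors' strand using that same verified formula.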